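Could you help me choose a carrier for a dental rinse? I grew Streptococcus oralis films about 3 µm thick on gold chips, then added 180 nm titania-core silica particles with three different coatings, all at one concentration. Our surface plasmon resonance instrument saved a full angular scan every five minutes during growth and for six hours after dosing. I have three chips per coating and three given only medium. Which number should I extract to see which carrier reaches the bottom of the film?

Extract the reflectivity at the bottom of the plasmon dip. Particles arriving within 300–400 nm of the gold scatter or absorb light, making the dip shallower. They also push the resonance angle up, but loosening of the biofilm can pull it down. The angle may therefore fall throughout your six hours, even with a successful carrier.

1. Fit each dip locally for minimum reflectivity R and angle θ, without rescaling individual scans. Check that both had levelled off before dosing.
2. Calculate ΔR = R(t) − R(t₀), where t₀ is the dosing time, and subtract the change on the medium-only chips.
3. Rank the coatings by how quickly and how far ΔR climbs, counting only sustained rises beyond control and replicate variation.
4. If you can, repeat for 24–48 hours. An angle that eventually exceeds baseline supports accumulation at the base.

Support for this approach is limited to one species and one particle type, so your timings may differ. Check depth by confocal imaging, since restructuring can also raise R and weakly scattering particles can arrive unnoticed.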